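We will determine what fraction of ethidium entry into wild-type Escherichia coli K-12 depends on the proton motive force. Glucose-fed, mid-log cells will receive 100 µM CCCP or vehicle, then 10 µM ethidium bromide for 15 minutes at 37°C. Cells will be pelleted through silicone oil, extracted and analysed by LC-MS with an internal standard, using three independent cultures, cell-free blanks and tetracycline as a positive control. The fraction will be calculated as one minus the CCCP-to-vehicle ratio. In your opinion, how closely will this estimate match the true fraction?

The estimate will not match the true fraction, and it will probably be negative, because CCCP-treated cells should contain more ethidium than vehicle-treated cells.

The calculation treats the amount present at 15 minutes as a measure of entry, but that amount reflects entry minus efflux. For efflux to be ignorable, it would have to be slow or unaffected by CCCP, and neither holds here. Ethidium is an excellent substrate of AcrAB-TolC and other proton-driven pumps, which keep its level low in glucose-fed, wild-type K-12. CCCP at 100 µM disables those pumps along with any potential-driven uptake. Ethidium then continues to leak in and is retained by binding to nucleic acids. If accumulation rose threefold, for illustration, the formula would give minus two, even if the membrane potential normally drives much of the entry.

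The oil spin, internal standard, blanks and replicates will make the accumulation measurement reliable, but none separates influx from efflux. Tetracycline may show the expected fall with CCCP, which would not validate the calculation for ethidium.

I would measure initial uptake rates over the first few minutes, with and without CCCP, in an efflux-deficient strain such as a tolC deletion mutant, subtracting surface binding measured at time zero. Residual inner-membrane pumps such as EmrE and MdfA would still make that estimate approximate. The present design can report only the net effect of CCCP on accumulation.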